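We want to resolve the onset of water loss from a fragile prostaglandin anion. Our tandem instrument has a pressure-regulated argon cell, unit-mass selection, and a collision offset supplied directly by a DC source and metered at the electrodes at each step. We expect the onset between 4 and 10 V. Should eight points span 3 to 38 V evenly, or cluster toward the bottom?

Drifting gas pressure would ordinarily be the first concern, but your cell regulates it.

Clustering at the low end does raise the question of whether successive requests produce different energies. If something between the command and the hardware imposes a minimum, the lowest points become redundant. That may be why lipid mediator curves on a Q Exactive HF are often flat below a normalized collision energy of about 18, although the explanation is unconfirmed.

Such a trap needs an unseen gap between the requested and applied values. You measure the voltage at the electrodes, and each additional volt gives a singly charged ion another electronvolt in the laboratory frame. The number 18 has no bearing on that scale.

Cluster the points where you expect the onset. A series of 3, 4, 5, 6, 8, 10, 14 and 20 V is reasonable, with all eight included in the analysis.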